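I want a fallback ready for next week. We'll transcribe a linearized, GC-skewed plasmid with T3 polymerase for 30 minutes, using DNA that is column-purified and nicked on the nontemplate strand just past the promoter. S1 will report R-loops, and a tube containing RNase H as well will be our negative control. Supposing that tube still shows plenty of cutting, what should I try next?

Your control relies on an evicted strand moving back in, although it is attached at only one end. Such strands can become occupied with their own bases, and then clearing out the intruder more thoroughly won't bring them home.

Here the nontemplate flap often folds, probably into hairpins, while the RNA protects the template. You could waste days on fresh RNase H and longer digestions when the enzyme was working all along.

First check that RNase H eliminates the S9.6 antibody supershift. If it does, stop adjusting it: removing RNA from these molecules can open a single-stranded template gap and increase S1 cleavage. Next, set S1 so that it hardly cuts nicked, untranscribed DNA, and repeat the double digest beside unnicked and single-enzyme controls. Look for a sharp fragment running from the upstream end to the nick, plus a downstream smear. Both should be strong only when nick, transcription and both enzymes coincide.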